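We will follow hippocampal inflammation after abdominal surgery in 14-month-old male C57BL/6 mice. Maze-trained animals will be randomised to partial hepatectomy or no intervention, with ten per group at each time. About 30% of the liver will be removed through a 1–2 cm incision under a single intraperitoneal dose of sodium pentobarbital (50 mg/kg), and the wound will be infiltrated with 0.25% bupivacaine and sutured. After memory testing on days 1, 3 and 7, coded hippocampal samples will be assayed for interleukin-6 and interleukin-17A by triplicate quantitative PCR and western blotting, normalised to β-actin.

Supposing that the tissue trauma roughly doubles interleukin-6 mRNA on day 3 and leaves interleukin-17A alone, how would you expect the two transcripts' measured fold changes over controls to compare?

I first wonder what the operated mice receive besides trauma, since the controls get nothing. Pentobarbital depresses breathing and body temperature, and a smaller liver may clear it more slowly. Bupivacaine can dampen inflammation, and sutures provoke a little. To change the comparison, these would have to cancel a doubling of interleukin-6 or induce interleukin-17A in the hippocampus three days later. Both drugs act for hours, and the suture reaction is small beside a liver resection, so I doubt they do either.

Next I consider β-actin, which could shift with glial activation. It would need to double to hide the interleukin-6 rise, which is implausible across a whole hippocampus after mild inflammation. Any drift would also scale both transcripts equally.

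Finally, interleukin-17A mRNA is very scarce in the hippocampus, so I expect late, scattered amplification. That widens its uncertainty without favouring either group, provided non-detects aren't given arbitrary values.

I would therefore expect interleukin-6 to show the larger change on day 3, about twofold or one cycle earlier after normalisation, with interleukin-17A near onefold and noisier. If interleukin-17A falls below the quantification limit, I would report that instead of a fold change.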